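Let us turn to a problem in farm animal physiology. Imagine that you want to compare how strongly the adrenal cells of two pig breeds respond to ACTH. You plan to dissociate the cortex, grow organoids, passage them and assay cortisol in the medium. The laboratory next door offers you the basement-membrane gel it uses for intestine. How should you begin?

Do not let the borrowed protocol choose for you. Adult human adrenocortical cells grow adherently in Matrigel, and most disappear at passaging. In matrix-free suspension they make passageable, cortisol-secreting organoids, expanding rapidly until about passage three. That is established for normal human tissue, so for pigs you should assume neither success nor failure in either format. Divide your digest equally between Matrigel and matrix-free low-adhesion wells, using the same medium. After the first passage, count viable cells positive for the cortical marker NR5A1, and run your breed comparison in the format that yields more.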